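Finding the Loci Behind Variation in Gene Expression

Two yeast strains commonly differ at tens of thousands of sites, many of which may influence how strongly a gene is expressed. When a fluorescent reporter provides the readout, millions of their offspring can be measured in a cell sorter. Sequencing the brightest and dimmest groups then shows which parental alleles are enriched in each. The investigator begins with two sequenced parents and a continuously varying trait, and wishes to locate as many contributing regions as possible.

The yield depends heavily on how much recombination precedes selection. Offspring of a single meiosis inherit long parental blocks, within which increasing and decreasing alleles can offset each other. Even severe selection does little to a block whose net effect is near zero.

Formally, a locus of effect a with a neighbor of effect b has the apparent effect a + b(1 − 2R). For close loci, the recombinant fraction R after n meioses is about r(n + 1)/2, where r is its value after one. Three meioses thus roughly double the visible effect of a balanced pair, and they also narrow the peaks.

The procedure has five stages.

1. Cross the parents and sporulate the hybrid. Carry out two more cycles of spore isolation, random bulk mating, and sporulation. Maintain large populations without selection, which could remove alleles before they separate from their neighbors.
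2. Recover more than a million haploids of one mating type, and sort roughly 100,000 from each 5% extreme of size-corrected fluorescence.
3. Where possible, sort each pool twice more in its own direction, allowing about 20 hours of regrowth each time. These sorts chiefly amplify what recombination has uncovered, so meioses take priority.
4. Sequence both pools, together with controls sampled before and after a sort that disregards fluorescence.
5. Obtain G = 2Σ O ln(O/E) from each variant's observed and expected allele-by-pool counts. Attach the sign of the frequency difference, apply tricube smoothing over about 40 kb, and identify local maxima and minima.

The ratio of control peaks to experimental peaks estimates the false discovery rate and guides the threshold. Absolute values of 5 to 10 are reasonable starting points.

Less benefit is expected when a few large, unlinked loci dominate, and three meioses is not an established optimum. Because experience across laboratories is mixed, readers should test the gain against a single-meiosis population of their own, and judge overlap between independent replicates against permuted peak positions.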